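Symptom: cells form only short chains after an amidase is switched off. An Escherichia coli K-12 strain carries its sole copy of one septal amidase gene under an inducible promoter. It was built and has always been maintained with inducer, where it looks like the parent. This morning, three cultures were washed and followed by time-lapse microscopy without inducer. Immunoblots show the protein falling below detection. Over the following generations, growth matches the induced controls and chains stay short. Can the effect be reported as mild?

Yes, report a mild separation defect under these conditions.

A mild result deserves suspicion when cells have been propagated without the enzyme before anyone measures them. An amidase deletion mutant can recover much of its growth and lose its longest chains in roughly five passages, even though sequencing reveals no suppressor. Support for this is qualitative and comes from a single species, but it justifies comparing fresh deletion isolates with their passaged descendants.

Your strain, however, had inducer throughout construction and maintenance. It first lacked the amidase this morning, and you watched from that point onward. There was no earlier period without the enzyme in which a severe defect could have faded, so rebuilding the strain or running a passage series is unnecessary.

Proceed with the ordinary analysis. Count cells per chain, including any clumps, in frames taken after the protein became undetectable. Compare growth and chain-length distributions with the induced controls, treating each culture as one replicate. State the time since washout and show the blot, noting its detection limit as you would for any depletion.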